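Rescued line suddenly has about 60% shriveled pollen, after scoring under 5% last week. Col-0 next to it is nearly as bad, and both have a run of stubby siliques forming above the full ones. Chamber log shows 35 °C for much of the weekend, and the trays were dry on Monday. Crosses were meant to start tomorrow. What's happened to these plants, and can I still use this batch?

This is almost certainly heat damage, made worse by drought. Col-0 is affected too, so there's no reason to think the rescue has failed. Developing pollen is very sensitive to 35 °C, and the stubby siliques come from flowers that were poorly fertilized around the hot spell.

You can probably use the batch, but I'd postpone crossing for one to two weeks. Buds stressed around meiosis have yet to open, so pollen may get worse before it improves.

- Confirm that the chamber holds 20 to 22 °C with a separate thermometer, and find out why it overheated. Water evenly without flooding.
- Mark each stem at its newest open flower, and trim off damaged siliques and spent shoots to encourage fresh branches.
- Check pollen every two or three days with Alexander stain. Start when both genotypes are back near 5% abnormal and new siliques fill properly, since staining alone doesn't prove fertility.

If some crosses can't wait, use these plants as females with pollen from an unstressed chamber. Pistils usually cope better, but make two or three times as many crosses and look for elongation after three days.

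Leave this batch out of fertility, proline and transmission measurements, because stress could affect the genotypes differently. Sow replacements today, which also covers you if the shoot tips have died or the plants finish flowering before they recover.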